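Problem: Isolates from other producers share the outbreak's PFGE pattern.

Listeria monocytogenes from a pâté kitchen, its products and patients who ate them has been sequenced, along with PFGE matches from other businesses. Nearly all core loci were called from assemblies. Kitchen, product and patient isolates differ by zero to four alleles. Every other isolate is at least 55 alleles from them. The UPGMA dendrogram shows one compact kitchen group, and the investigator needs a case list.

The usual first move is to apply the seven-allele cutoff and read the group from the dendrogram, and here that is sound.

That approach becomes unreliable when an unrelated isolate is about as close to outbreak members as they are to each other. A cutoff may then capture it, and UPGMA, which assumes equal rates, may join it ahead of a divergent true member. Such data call for judging clades on a rooted neighbor-joining tree.

In this collection, however, the nearest outsider is at least 55 alleles away, while the whole group spans four. No isolate is competing for a place at the boundary, and changing the tree algorithm is unlikely to change membership. The shared PFGE pattern simply reflects the lower resolution of that technique.

Keep the existing dendrogram and list the patients in the kitchen group. Exclude the distant matches, and report both the internal range and the gap. Complete the routine whole-genome MLST or SNP confirmation, and file the list with the food histories and traceback records.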